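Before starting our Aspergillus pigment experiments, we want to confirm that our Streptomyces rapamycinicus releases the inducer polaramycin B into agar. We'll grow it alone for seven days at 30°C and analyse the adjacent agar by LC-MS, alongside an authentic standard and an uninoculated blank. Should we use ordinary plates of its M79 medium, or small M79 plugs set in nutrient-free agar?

You might fear mistaking a medium ingredient for the compound, but your standard and blank cover that.

Feeding a whole plate does raise a question in signalling work, because extra consumers of a limited supply leave less for each. In yeast DNA repair mixtures, for instance, a mismatch sensor suppresses a polymerase's background activity, possibly by taking the clamp that both use. In the pigment assay, nutrient agar grows dense fungus that barely colours, perhaps because its cells must split the inducer.

That requires a fungus on the plate, and you are growing the bacterium alone. There is no mycelium to thin, and your instrument detects the molecule directly. Use ordinary M79 plates. Cut agar from beside the colony on day seven, extract the blank in the same way, and compare retention time and mass spectrum with your standard.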